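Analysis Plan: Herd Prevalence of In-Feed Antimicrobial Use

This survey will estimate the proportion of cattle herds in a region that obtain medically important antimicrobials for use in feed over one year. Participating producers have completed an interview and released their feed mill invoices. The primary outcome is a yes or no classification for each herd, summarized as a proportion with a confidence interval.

Invoices arise when mills sell feed, and interview answers arise when producers recall a product as medicated feed. Premix dispensed by a veterinarian may produce neither, so agreement will not be taken as completeness.

We will obtain prescriptions and sales from all attending practices and reconcile each prescription with mill and clinic purchases. Any purchase or reported use will make a herd positive, with unfilled prescriptions tabulated separately. This could roughly double the count, but that expectation is weakly supported, so we will present both counts. Wherever veterinary records are unavailable, prevalence will be reported as a minimum.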